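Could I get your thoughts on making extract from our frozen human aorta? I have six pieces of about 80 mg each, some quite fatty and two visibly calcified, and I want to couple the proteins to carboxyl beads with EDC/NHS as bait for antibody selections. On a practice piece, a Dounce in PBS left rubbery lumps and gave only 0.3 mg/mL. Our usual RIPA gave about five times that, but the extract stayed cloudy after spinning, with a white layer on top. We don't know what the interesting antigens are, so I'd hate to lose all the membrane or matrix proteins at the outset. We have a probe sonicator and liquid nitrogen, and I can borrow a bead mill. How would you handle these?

I'd pulverise them frozen and extract sequentially, trying one piece first.

1. Trim fat and calcium, then crush under liquid nitrogen with aerosol containment. Process calcified pieces separately.
2. Bead mill in 0.8 mL cold 50 mM HEPES pH 7.5, 150 mM NaCl, 1% CHAPS and protease inhibitors, for three 30-second bursts. Rotate cold for an hour.
3. Spin at 16,000 g for 20 minutes at 4°C. Collect beneath the white layer, which is lipid, and respin.
4. Extract the pellet overnight in 4 M guanidine hydrochloride for matrix proteins, then dialyse into PBS and clarify.
5. Measure by BCA and couple the fractions separately to preactivated, washed beads.

Avoid RIPA, whose Tris and deoxycholate interfere with EDC/NHS. Keep the final collagen and elastin pellet, which you can wash and pan on directly.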